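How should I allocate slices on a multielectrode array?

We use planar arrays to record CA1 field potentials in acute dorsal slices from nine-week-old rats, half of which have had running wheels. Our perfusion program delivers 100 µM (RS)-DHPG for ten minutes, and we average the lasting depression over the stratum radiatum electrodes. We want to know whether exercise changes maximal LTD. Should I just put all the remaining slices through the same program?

Change the program to 1 mM, and reserve slices from each group for 3 mM. Whatever electrodes you use, 100 µM induces only about half-maximal LTD in adult rat CA1. The EC50 is around 120 µM dorsally and 70 µM ventrally, so a shift in sensitivity with exercise could look like a changed ceiling. Those values have little replication, so compare maxima only once 1 and 3 mM agree within each group. Also verify that these high concentrations spare fibre volleys and that blocking both mGlu1 and mGlu5 prevents the depression.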